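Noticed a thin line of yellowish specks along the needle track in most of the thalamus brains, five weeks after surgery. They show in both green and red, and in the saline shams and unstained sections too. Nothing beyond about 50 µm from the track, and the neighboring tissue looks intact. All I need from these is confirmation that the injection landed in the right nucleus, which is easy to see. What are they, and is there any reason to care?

They are almost certainly autofluorescent, lipofuscin-like deposits in macrophages and microglia that cleared blood and debris after the needle went in, perhaps with some hemosiderin. Their presence in both channels, in shams and in unstained sections fits ordinary healing.

With intact tissue around them, there is no reason to care for your purpose, and no need to quench them. They even provide a handy marker of the needle's path. Follow the track through adjacent sections to its deepest point, record that against the atlas, and carry on, just without counting the specks as labeled cells.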